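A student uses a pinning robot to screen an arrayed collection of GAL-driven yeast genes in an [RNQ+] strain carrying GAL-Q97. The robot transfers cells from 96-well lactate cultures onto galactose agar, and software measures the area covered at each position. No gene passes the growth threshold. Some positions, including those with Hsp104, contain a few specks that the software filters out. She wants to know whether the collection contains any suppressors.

**Question 1. Can she conclude that it contains none?**

No, because her positive control also failed. Landing on galactose starts production of Q97 and the library protein together. Aggregation is nearly complete within about six hours, which leaves little opportunity for rescue. A real suppressor may save only a few lineages, probably those that gradually lose Rnq1 seeds. She should turn off the filter and count the small colonies. Colonies that appear repeatedly with one gene and not with empty vector are evidence for that gene.

**Question 2. How should she repeat the screen?**

Above all, she should induce overnight in liquid before pinning, so that protected cells can accumulate and produce filled patches.

She should make fresh, independent transformants from one [RNQ+] stock, including Hsp104 and vector wells, and grow them in parallel in selective lactate at 30°C. Each plate then seeds a daughter plate of selective 2% galactose for overnight growth, while the original continues in lactate. Next day, she should normalize densities and pin tenfold dilutions from both onto selective galactose and glucose agar.

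Hits are positions from the induced plates that reproducibly fill in beyond equally treated vector. Their glucose patches also reflect overnight killing, so they need not match.

Experience with this approach is narrow, and pins deliver few cells. A controls-only run of both routes should establish an induction time at which Hsp104 fills its patch and vector remains inhibited. Days of passaging are unwise, because even controls can gain soluble Rnq1.

**Question 3. What must follow a positive result?**

She should retransform and confirm continued Q97 expression, since liquid induction also selects unrelated escapers. She should then blot Rnq1 in supernatant and pellet. Expressing the gene without Q97, and comparing soluble Rnq1 with vector on days one and seven, tests whether it erodes seeds itself. That would explain suppression without establishing that cells retaining the prion are protected.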